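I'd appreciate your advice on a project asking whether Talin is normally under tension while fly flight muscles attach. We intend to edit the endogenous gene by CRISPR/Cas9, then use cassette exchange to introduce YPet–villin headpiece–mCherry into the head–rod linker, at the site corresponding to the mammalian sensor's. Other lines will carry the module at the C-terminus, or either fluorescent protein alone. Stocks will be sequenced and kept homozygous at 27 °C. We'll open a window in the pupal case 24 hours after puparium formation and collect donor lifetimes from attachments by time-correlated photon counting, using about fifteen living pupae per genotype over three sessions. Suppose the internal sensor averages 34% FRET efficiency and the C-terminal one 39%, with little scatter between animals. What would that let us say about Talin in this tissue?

I picture the pupa at 24 hours, with its myotubes attached to tendon cells and beginning to compact. Opening the case exposes it to drying and possible injury, either of which might disturb tension. But the underlying cuticle stays intact, and imaging takes minutes while attachment takes hours. With prompt imaging and continued development afterwards, I'd take its mechanics as normal.

Each Talin molecule, meanwhile, must bind integrin and actin while carrying a bulky insert. Could that change its job? In homozygotes there is no untagged Talin to compensate, and serious loss of function is lethal, so healthy stocks that fly would largely settle this.

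Once recruited, the molecule sits among tagged neighbours, and its donor might transfer energy to their acceptors. To explain the result, that transfer would have to be five percentage points greater at the C-terminus. This seems unlikely given the few-nanometre range of FRET, although Talin does dimerise near that end. Crossing the single-colour lines estimates neighbour transfer at their insertion site, and similar efficiencies for both sensors in the cytoplasm would argue against a positional effect.

I'd read 34% against 39% as evidence that some Talin is under tension at these attachments at 24 hours, enough to open a module that yields at roughly 6–8 pN. If open modules transfer almost nothing, the loaded share is roughly 5/39, or 13%, at any moment, and somewhat more if they retain some FRET. The rest could be unloaded or below threshold, so I couldn't give an average or maximum force.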